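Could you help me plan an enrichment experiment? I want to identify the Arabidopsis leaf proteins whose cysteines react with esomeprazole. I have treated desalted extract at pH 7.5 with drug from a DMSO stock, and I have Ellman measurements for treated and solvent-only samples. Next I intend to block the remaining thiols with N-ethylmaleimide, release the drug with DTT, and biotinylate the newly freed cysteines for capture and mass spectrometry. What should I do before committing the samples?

Blocking, reducing and tagging finds only cysteines that DTT can free, so it could miss your real targets. Disulfides are expected after acid activation, which your esomeprazole has not had. It may instead attach through benzimidazole carbon 2, giving a thioether that stays put. That structure is provisional, and its generality is unknown, so I would proceed as follows.

First, count thiols in both extracts before and after 15 minutes in 5 mM DTT. Centrifuge, desalt thoroughly and remeasure protein before each Ellman assay in SDS. Ask whether reduction closes the gap between treated and control samples, since native disulfides will open in both.

Second, if the gap persists, reduce again in denaturant to expose buried disulfides. Include extract treated with acid-activated drug at the same final pH for comparison.

Third, use your enrichment only for the share that reverses. For the rest, digest DTT-treated protein and search tandem spectra directly for benzimidazole-only and two-ring adducts. Simple methoxybenzimidazolyl substitution predicts +146.05 Da, but allow other shifts. Absence from the biotin capture cannot rule out a target.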